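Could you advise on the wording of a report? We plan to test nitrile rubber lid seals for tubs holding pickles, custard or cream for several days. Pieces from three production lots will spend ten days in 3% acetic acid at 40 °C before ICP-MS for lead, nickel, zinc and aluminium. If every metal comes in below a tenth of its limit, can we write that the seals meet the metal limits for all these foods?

Many reviewers would first ask whether you had picked a lucky batch, but sampling three lots deals reasonably with that.

My question is about carrying a safety margin from one medium into another. A margin travels only if the medium you tested is at least as aggressive as the rest. Since that varies with both the substance extracted and the recipe of the material, even a wide margin can vanish when the medium changes.

Your acid represents the pickles, while the custard and cream would be getting through on trust. For them you could be understating release, and certifying a seal that would fail the dairy test.

With elastomers, that is a real possibility. The usual dairy simulant, 50% ethanol, can extract far more nickel or lead than 3% acetic acid does. For lead the gap sometimes exceeds a hundredfold, which would swallow your tenfold margin. Metals held in organic additives may be responsible, but that hasn't been established, and there is no conversion factor. On acid alone, write "meets the metal limits for acidic, aqueous foods; dairy use untested".

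For the broader claim, add separate pieces from each lot in 50% ethanol, at 2 mL per cm² including cut edges, for ten days at 40 °C. Give that series its own blanks and quantification limits. Keep the acid series, which is usually tougher for zinc and aluminium. Then go through the elements one by one, and declare a pass only where the higher of the two results is within the limit.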